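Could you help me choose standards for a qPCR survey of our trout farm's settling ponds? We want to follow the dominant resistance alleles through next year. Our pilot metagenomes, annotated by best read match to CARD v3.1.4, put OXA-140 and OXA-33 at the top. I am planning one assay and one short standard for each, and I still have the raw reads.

Align those two references against their full-length relatives before ordering anything. In your release, both are shortened copies of OXA-4, so your two assays would probably measure the same gene twice. Merge the hits and take OXA-4 as the candidate, without falling back on the more familiar OXA-1. Next, assemble the pilot reads and confirm that the complete gene distinguishes OXA-4, checking the informative positions in mapped reads. Base one assay and standard on that confirmed sequence, and describe it as family-level unless it discriminates between alleles.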